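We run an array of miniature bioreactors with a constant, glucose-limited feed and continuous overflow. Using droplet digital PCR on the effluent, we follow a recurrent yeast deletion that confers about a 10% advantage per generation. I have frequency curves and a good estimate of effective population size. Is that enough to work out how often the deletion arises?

You also need your growth and operating parameters, because those reactors are chemostats. With selection this strong, expect a standard Wright–Fisher analysis to get the advantage right but overshoot the rate roughly three- to fivefold. It hides timing errors in the rate, giving convincing curves and misleading intervals. Fit a stochastic simulation of nutrient-limited division, mutation and washout, beginning at inoculation. Alternatively, generate such curves with known rates, fit Wright–Fisher to them, and divide your real estimate by the overshoot. The factor is only lightly tested, so measure it for your array.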